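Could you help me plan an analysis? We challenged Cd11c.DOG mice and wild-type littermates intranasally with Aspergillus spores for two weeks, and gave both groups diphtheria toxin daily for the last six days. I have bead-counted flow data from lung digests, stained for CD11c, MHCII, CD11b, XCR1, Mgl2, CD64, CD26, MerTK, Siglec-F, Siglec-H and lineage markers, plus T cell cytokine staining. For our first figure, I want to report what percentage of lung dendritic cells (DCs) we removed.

In inflamed lung under repeated CD11c-directed depletion, DC populations can move in opposite directions. Conventional DCs fall while CD64+ inflammatory DCs climb above control levels, sometimes replacing the whole loss. Your total MHCII+CD11c+ and CD11b+ DC counts may therefore not fall even if depletion worked, so build the figure around subsets.

1. Gate live, single, lineage-negative cells. Remove macrophages with marker combinations, such as MerTK with CD64 and Siglec-F with CD11c. Excluding everything CD64+ would discard the expanding DCs.
2. Within MHCII+CD11c+ cells, identify XCR1+ cDC1s. Divide CD11b+ DCs into CD26-high cDC2s and CD26-low CD64+ inflammatory DCs, then gate Mgl2+ cDC2s. This separation matters most. Draw boundaries on your challenged controls, because some inflammatory DCs stain weakly for Mgl2.
3. Plot absolute numbers and proportions for each subset beside the totals. Report depletion per subset as 1 − (mean transgenic count / mean wild-type count), multiplied by 100.
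4. Add up the changes in non-overlapping subsets, including unclassified cells. They must equal the change in the parent gate. Conventional losses cancelled by inflammatory gains show that the total is hiding depletion.
5. Confirm that cDC1s, plasmacytoid DCs and alveolar macrophages all fell. Suspect failed treatment if they persist. Interstitial macrophages may be unchanged.

If these checks pass, describe the mice as having altered DC composition and fewer alveolar macrophages. Read type 17 responses from T cell IL-17, since toxin alone causes neutrophilia in this strain. Assigning function to one subset needs narrower tools, such as Mgl2-DTR or Batf3-deficient mice. Include draining nodes in that work, because untargeted lung subsets can shrink as inflammation eases.

Evidence for the offset covers only one strain, lung model and time point, so let step 4 establish its size in your mice.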